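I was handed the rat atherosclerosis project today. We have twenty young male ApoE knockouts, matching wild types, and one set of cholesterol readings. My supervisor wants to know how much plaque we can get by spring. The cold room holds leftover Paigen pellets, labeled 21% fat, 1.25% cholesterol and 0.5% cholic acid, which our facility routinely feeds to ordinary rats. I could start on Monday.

What catches my eye is that only ordinary rats have eaten these pellets. They clear lipoproteins well and cope for months. My knockouts clear them poorly, and I could lose them all inside a fortnight, apparently to fluid in the lungs, without useful warning from their weights.

Do I need special food at all? Chow should give mild aortic root lesions by six months of age. If we need more, I'll try a 15% fat version in a few knockouts for four weeks or longer, leaving the others on chow. Experience elsewhere is mixed and no safe fat level is known, so I have to test our colony. Easing them onto it is no guarantee.

I'll look at breathing and activity morning and evening, and draw lipids beforehand, near day five and weekly. If lipids keep shooting up, the food goes. Any rat struggling to breathe gets euthanized. Casualties need immediate necropsy with frozen sections, since paraffin processing removes fat, and edema or emboli will rule the diet out. Even after a clean pilot, I'll keep watching.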